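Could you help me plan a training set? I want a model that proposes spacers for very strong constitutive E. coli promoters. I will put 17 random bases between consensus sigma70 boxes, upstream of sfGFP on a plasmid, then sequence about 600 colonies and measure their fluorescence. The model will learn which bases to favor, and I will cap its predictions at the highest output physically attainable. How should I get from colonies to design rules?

First establish whether your colonies represent your design. Libraries like this yield mostly clones with the extended −10 motif, against one in sixteen by chance. Bright and dim clones share the enrichment, so contrasting them misses it, and held-out clones will share it too. This is known for mVenus on p15A, so check your construct before training.

1. Clone the same spacer pool with and without the boxes, alongside a library with 15 bp spacers.
2. Compare colony yields using matched DNA amounts and competent cells.
3. Sequence clones from all three, comparing motif frequencies at each position across libraries and with chance.

If yield and composition match the controls, train normally. Skew without boxes points to synthesis or cloning bias, and low yield alone calls for repeating the assembly.

If only your main library is skewed, treat it as selected, even with plentiful colonies. Don't count on a weaker ribosome binding site to fix it. Describe the model as trained on recoverable promoters, don't turn motif abundance into a rule for strength, and drop the cap, because your top value is only a lower bound on the maximum.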